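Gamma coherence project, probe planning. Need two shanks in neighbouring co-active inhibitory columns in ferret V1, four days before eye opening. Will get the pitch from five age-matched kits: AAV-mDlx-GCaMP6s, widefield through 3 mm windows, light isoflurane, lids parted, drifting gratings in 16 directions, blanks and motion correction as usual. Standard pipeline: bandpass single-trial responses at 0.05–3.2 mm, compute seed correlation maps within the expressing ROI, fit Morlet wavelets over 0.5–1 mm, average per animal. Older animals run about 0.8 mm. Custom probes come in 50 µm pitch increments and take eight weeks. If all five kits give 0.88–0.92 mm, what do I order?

The arithmetic points to 900 µm, since neighbouring co-active columns sit one full period apart. But I'm slightly uneasy that younger, smaller brains would give wider spacing than older ones, and that five kits would agree so closely, just under the top of my fitting range.

Could vessels or movement do that? Blanks and motion correction should limit both, and different vascular trees are unlikely to share one period. Isoflurane and immature optics could weaken the responses or blur orientation tuning, but I don't need tuning to measure spacing, and neither should move columns that already exist. Patchy expression might impose structure, though again I'd expect it to vary between injections.

What all five do share is the pipeline. I'm assuming that grating-evoked inhibitory activity is already modular four days before eye opening, when it could be one broad wash. My filter passes structure up to 3.2 mm, about the whole window, so that wash would survive and give correlations that decay smoothly from each seed. The wavelet fit has to return something between 0.5 and 1 mm, and smooth maps will favour the long end. Average many ceiling values with a few noisy shorter ones and I could easily get 0.9 mm in every animal, with no columns at all. Blanks wouldn't expose this, because the broad response is really evoked.

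The same recordings can separate these cases. True 0.9 mm spacing should produce patches in the unfiltered responses, with a correlation trough near 0.45 mm and a rebound near 0.9 mm. Its fitted wavelength should also stay put when I extend the search towards 1.5 mm, whereas a smooth field's estimate should follow the ceiling upwards.

So I order nothing on those five numbers alone. I can't say the spacing is false, but the risk is substantial, and an afternoon's reanalysis protects eight weeks. I'll order 900 µm only if individual kits show the rebound and their estimates survive the wider fit.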